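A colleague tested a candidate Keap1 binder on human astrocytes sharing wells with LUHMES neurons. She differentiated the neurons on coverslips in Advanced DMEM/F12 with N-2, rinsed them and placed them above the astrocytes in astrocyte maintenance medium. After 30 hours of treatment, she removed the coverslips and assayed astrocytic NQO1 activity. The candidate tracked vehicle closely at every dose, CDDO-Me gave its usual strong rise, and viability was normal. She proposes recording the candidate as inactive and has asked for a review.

Her reading is sound. A flat NQO1 result can mislead when astrocytes are bathed in Advanced DMEM/F12-based neuronal medium, because that medium can lift basal Nrf2 activity until even good Keap1-directed compounds add nothing. Here it was used only to prepare the neurons, which were rinsed before transfer. The astrocytes remained in maintenance medium, and their response to CDDO-Me confirms that they had room for induction. There is no reason to hold up the report for a comparison of media.

She should finish the analysis in the ordinary way. That means subtracting the assay background, normalizing the rates to protein and dividing each treated value by the vehicle value from the same plate. She should then summarize those ratios across independent cultures, with confidence intervals, and show the reference activator and viability beside them.

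If the intervals exclude an increase large enough to be useful, she can record the candidate as inactive for NQO1 induction at these doses and this exposure time. Whether it failed to enter the cells or failed to bind Keap1 is a separate question.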